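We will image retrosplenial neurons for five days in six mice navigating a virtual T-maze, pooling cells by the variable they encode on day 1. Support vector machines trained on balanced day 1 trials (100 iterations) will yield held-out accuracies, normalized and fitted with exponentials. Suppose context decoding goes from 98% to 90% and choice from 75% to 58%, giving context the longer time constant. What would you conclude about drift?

Let's put both results on the board against chance, which is 50% for balanced two-way decoding. Context goes from 48 points above chance to 40, keeping 83%. Choice goes from 25 to 8, keeping 32%. Over four elapsed days, that gives rough time constants of 22 and 3.5 days.

Now we should ask whether context only looks stable because it starts near ceiling. When two classes are far apart, their separation can shrink considerably before many trials cross the decision boundary. We can size that effect by assuming roughly Gaussian decoder scores and converting accuracy into distance from the boundary, in standard deviations. Context falls from about 2.05 to 1.28, keeping 62%. Choice falls from about 0.67 to 0.20, keeping 30%.

So the ceiling does hide some loss, but is it enough to explain the ordering? If context had lost the same fraction of its separation as choice, we would end at about 0.61 standard deviations, or 73% accuracy. We actually have 90%, well above that. Going the other way, choice decaying at the context rate would finish near 66%, rather than 58%. On this scale, our rough time constants become 8.5 days for context and 3.3 for choice. The choice figure is the less precise, since its endpoint lies close to chance.

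We would conclude that both day 1 codes drift, and that context is more stable than choice. Its higher starting accuracy exaggerates the gap but does not account for it. We should describe choice as decaying roughly two to three times faster in discriminability, rather than the sixfold suggested by above-chance accuracy. This measures how well the original readout persists, so choice could still be encoded on day 5 in a changed pattern.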